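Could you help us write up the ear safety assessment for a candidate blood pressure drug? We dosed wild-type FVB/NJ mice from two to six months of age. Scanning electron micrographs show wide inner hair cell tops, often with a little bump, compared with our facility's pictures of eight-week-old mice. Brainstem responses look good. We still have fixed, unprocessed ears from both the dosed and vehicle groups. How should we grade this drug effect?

Process the vehicle ears before calling it a drug effect. Untreated FVB/NJ mice can develop larger inner hair cell cuticular plates with a small knob by roughly four months, and the plates may spread over neighboring cells by six. Grading against eight-week pictures would charge all of that to your compound.

First, make the six-month vehicle group your standard. Scan at least three cochleas from different mice, matching position and tilt to the dosed samples. Reserve tissue from both groups for sectioning and staining.

Second, measure each cell's apical area and note independently whether it has a knob. Draw your grade boundaries from the vehicle distribution, and reconsider any boundary that makes many vehicle cells look injured.

Third, look inside the bumps, since a surface picture may not separate age from injury. Use transmission electron microscopy on radial sections. Dense, homogeneous material is reassuring even when it overhangs a supporting cell. A broken or sidelined plate, with the apex ballooning into the scala media, points to pathology.

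Fourth, if your fixation permits, stain for actin, spectrin and microtubules. Under the confocal microscope, expect an evenly filled plate, apart from the old kinocilium site, within a microtubule ring. Microtubules in central holes suggest remodeling. Validate this in your vehicle ears, because the pattern has only been demonstrated through two months of age.

Finally, calculate affected cells divided by examined cells for plates and for bundles separately, and graph each against response amplitude loss at that location's frequency. Good responses do not clear the drug, because swollen plates can coexist with good hearing.

If the groups agree outside and inside, report no detectable drug effect on the plates. Knowledge of this age change comes from just one colony, so let your vehicle animals establish how pronounced it is in yours.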